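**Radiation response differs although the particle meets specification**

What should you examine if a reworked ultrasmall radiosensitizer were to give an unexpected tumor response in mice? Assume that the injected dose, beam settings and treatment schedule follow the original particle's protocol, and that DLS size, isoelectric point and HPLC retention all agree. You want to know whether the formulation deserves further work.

Examine the timing first. Metal-exchanged polysiloxanes can meet those specifications while remaining far longer in mouse blood and tumor, so consider any reworked particle's kinetics unknown. Repeating the bench tests will not resolve this.

Give both versions intravenously at one mass dose. Quantify blood and tumor metal by ICP-MS after 1, 4 and 24 hours and 7 days, with three mice per version each time and uninjected controls. Then repeat treatment on the new particle's own schedule: at peak uptake for quick washout, or, for sustained retention, once blood has cleared, trying 24 hours first.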